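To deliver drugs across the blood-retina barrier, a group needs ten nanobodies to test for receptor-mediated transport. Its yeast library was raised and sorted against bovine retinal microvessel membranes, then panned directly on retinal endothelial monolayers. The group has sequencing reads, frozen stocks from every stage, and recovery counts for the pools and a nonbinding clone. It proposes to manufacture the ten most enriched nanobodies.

**1. Does enrichment identify suitable transport candidates?**

It does not do so here. Transport requires binding to the cell, but microvessel membranes can carry extracellular matrix, and monolayers deposit it. Matrix binders could fill most of the ten places while easily outperforming the nonbinding clone. Cleaning up the final pool on collagen would probably leave most of them, because they recognize other matrix components.

**2. How should the group obtain a better shortlist?**

It should thaw the stock frozen before panning and subtract on retinal endothelial matrix in the first round and every later one.

To make the matrix, give 90% confluent cells a tolerated concentration of 500 kDa dextran sulfate for 4–6 days. Treat briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and check that the matrix survived.

Pan at 4°C in PBS with 1% BSA, first blocking matrix and ordinary confluent cells for 30 minutes. Spread induced yeast over the matrix at 0.85 × 10⁶ per cm², sampling ten times the pool's diversity. After two hours of rocking, transfer unbound yeast and two washes immediately to the cells. Rock for another two hours, wash three times, and scrape into SD-CAA. Plate dilutions and regrow the remainder. Plate scraped matrix-bound yeast solely to count them.

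**3. What would justify advancing a clone?**

First, the pool's cell recovery, meaning output divided by input, should far exceed its matrix recovery and clearly beat the nonbinding clone. Next, the individual clone should prefer cells to matrix. Finally, its soluble protein should bind both live cells and retinal sections, since vessel staining alone could reflect basement membrane. These checks matter because the approach rests on one lamprey library. Transport itself still needs its own assay.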